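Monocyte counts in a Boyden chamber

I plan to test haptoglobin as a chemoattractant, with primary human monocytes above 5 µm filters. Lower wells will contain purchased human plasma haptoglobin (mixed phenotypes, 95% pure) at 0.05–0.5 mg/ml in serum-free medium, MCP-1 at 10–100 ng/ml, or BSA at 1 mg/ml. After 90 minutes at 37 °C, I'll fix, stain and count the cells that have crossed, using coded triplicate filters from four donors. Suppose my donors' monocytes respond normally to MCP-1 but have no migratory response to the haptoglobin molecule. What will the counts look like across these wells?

Some monocytes cross a 5 µm filter in 90 minutes without any attractant, so the BSA wells will set a low but nonzero baseline. Counts rise above it when something in the lower well directs or speeds their movement.

Since haptoglobin itself does nothing here, the question is whether the other 5% of the preparation could. At the top dose that is 25 µg/ml of other material, and chemokines act at a few ng/ml, so the purity figure alone cannot exclude an effect. The source makes one unlikely, however. Plasma contains roughly 1 mg/ml haptoglobin and only a few tenths of a ng/ml of MCP-1. Even if all of that chemokine accompanied the haptoglobin through purification, your top dose would contain roughly 0.1 to 0.2 ng/ml, far below your positive controls. In practice, purifying a large protein tends to strip out small chemokines and complement fragments, and the remaining impurities are mostly abundant plasma proteins such as albumin and apolipoproteins. An active contaminant would need to be selectively retained or introduced, and nothing here points to that.

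Expect the haptoglobin counts to stay close to the BSA baseline from 0.05 to 0.5 mg/ml, with no consistent dose trend. MCP-1 should give clearly higher counts, roughly severalfold above baseline, perhaps levelling off or dipping towards 100 ng/ml. Absolute numbers will vary among the four donors, but each should show that same pattern.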